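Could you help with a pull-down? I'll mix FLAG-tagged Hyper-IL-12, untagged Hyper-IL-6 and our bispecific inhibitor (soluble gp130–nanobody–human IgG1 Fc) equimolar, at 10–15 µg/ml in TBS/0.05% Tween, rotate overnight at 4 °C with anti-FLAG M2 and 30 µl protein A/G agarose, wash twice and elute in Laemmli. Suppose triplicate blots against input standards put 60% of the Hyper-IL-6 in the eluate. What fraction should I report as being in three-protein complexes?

Your inhibitor carries a human IgG1 Fc, which binds protein A/G strongly. The beads will therefore capture it directly, along with any Hyper-IL-6 on its gp130 domain, whether or not Hyper-IL-12 or the anti-FLAG antibody is attached.

Could the beads be limiting enough to make this a minor route? Thirty microlitres of resin typically holds roughly hundreds of micrograms of IgG, whereas a millilitre of your mixture contains only about 10–15 µg of inhibitor. After an overnight incubation, most of it should be captured, and two washes won't remove it. You could recover the same 60% even if the inhibitor never bound both cytokines at once.

So you can't report any fraction as three-protein complex from this design. The figure describes Hyper-IL-6 recovered in binary and ternary complexes together, plus any background sticking.

Instead, use anti-FLAG M2 covalently coupled to agarose, with no protein A/G, and elute with FLAG peptide. Run one control without Hyper-IL-12 to reveal direct binding to the resin, and another without inhibitor to check that it is the bridge. Hyper-IL-6 recovered above those backgrounds would then demonstrate simultaneous binding. Blot for Hyper-IL-12 too, so that you can correct for capture efficiency, and treat the resulting fraction as a lower estimate, because some complexes may dissociate during washing.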